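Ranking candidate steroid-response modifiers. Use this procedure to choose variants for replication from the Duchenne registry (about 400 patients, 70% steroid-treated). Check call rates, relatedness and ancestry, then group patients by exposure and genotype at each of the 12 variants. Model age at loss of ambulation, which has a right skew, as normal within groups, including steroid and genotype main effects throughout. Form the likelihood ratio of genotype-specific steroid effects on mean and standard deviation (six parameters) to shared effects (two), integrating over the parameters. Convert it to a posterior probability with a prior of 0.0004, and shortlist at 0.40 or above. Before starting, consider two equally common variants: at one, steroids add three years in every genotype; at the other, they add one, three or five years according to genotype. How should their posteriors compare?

The variant with gains of one, three or five years should have the higher posterior. The ratio measures whether the steroid effect differs between genotypes, so a uniform three-year benefit fits both models. Integration then penalises the four unnecessary parameters, usually leaving that variant below its 0.0004 prior. At the second variant, only the larger model captures the four-year spread in benefit. Skew makes the evidence from standard deviations noisier, but with reasonably populated genotype groups it is unlikely to reverse the order. Ranking higher does not guarantee shortlisting, however, because reaching 0.40 requires a ratio of about 1,700, which even a real modifier may miss with only about 120 untreated patients.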